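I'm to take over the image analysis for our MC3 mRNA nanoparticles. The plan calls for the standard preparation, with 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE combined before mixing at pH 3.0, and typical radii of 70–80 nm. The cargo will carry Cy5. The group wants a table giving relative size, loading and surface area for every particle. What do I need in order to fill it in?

I first have to decide what rhodamine stands for, since every column depends on it. My instinct is to place a phospholipid in the shell and call its brightness area. But premixed Rhod-DOPE follows volume in this formulation. An eightfold intensity difference means double the radius, where a square root would give me nearly triple.

For size, then, I'll correct bleed-through and any evanescent decay, divide rhodamine by its median, and take the cube root.

For loading, Cy5 over rhodamine gives me relative cargo per volume, which should stay almost level across sizes. I can't call every rhodamine spot loaded, because up to roughly one in ten will have hardly any cargo signal while remaining fairly bright. I'll flag those using Cy5.

For area, I want a signal that actually follows radius squared, and the labelled PEG-lipid does so here. That affects the recipe, so I need to raise it before mixing day. I'll request 0.35 mol% Atto-488-DMPE-PEG, with unlabelled DMPE-PEG reduced to 0.35 mol%.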